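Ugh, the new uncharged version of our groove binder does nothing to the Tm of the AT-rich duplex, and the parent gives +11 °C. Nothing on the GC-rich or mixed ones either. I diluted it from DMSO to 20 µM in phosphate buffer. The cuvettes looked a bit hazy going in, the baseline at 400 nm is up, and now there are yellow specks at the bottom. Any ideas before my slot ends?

Your compound has precipitated. The haze, raised baseline and yellow specks all point that way, so these melts don't tell you whether it binds.

With the time left, clean the cuvettes with DMSO and then water, and run just the AT-rich duplex at about 1 µM with 2 µM compound in 5 to 10% DMSO. Check that the stock is clear, and add it last, with quick mixing, to buffer already containing the DNA. Include DNA alone and the parent at the same concentrations and DMSO level, since DMSO lowers Tm and the parent's shift may shrink. Only start if the sample is clear and the baseline is back down.

If time is too short, save the cloudy samples, spin them and read the supernatants at the compound's absorbance maximum to estimate how much stayed dissolved. Before your next slot, do the same with a 1 to 20 µM series to find the solubility limit.

If a clear sample still gives no shift while the parent does, weaker binding is plausible, because the charge usually supplies a good part of the affinity. Try dye displacement, which works at lower concentrations, or SPR. Retest the GC-rich and mixed duplexes too, since a cationic group in the groove can both favor AT and clash with guanine, so the uncharged version might now prefer one of those. If it won't stay dissolved even at 1 µM, ask for a version with a neutral solubilizing group, such as a short PEG.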